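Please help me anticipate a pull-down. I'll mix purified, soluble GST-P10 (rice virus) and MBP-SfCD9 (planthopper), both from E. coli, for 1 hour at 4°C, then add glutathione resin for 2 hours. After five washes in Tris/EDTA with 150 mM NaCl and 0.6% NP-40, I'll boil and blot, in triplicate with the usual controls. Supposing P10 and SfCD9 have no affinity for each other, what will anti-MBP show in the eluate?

With no affinity between the partners, MBP-SfCD9 needs another way to stay with the beads. Simple carryover won't do much. If each wash leaves roughly a tenth of the liquid behind, five washes dilute the free protein about a hundred-thousandfold, and MBP has no particular affinity for glutathione resin.

The more serious possibility comes from CD9 being a tetraspanin. If your construct includes its membrane helices, MBP may keep it soluble as small aggregates that stick to resin or sediment with it, and boiling would release them. Free MBP lacks those helices, so that control would not reproduce this background. GST plus MBP-SfCD9 would, because it contains the same prey, resin and tubes. Since you start with soluble protein and wash repeatedly in 0.6% NP-40, well above its critical micelle concentration, I would expect only a trace to remain. Spinning the prey hard just before mixing will help keep it that way.

That background might not cancel perfectly, because GST-P10 brings a different surface and different bacterial contaminants from GST alone. Copurified RNA or chaperones could, in principle, bridge the two fusions. A convincing false band would require a substantial amount of a contaminant that holds both proteins through all five washes. With purified proteins, and no reason to expect CD9 to bind nucleic acid, that is unlikely.

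I expect anti-MBP to show no band at the MBP-SfCD9 position in the GST-P10 eluate, or at most a faint one on long exposure, similar to the GST-only lane. The input should show a strong band at roughly 70 kDa if SfCD9 is full length, perhaps with some cleaved MBP near 42 kDa. GST-P10 with free MBP should also be blank, while anti-GST or a protein stain should confirm that the bait was captured.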